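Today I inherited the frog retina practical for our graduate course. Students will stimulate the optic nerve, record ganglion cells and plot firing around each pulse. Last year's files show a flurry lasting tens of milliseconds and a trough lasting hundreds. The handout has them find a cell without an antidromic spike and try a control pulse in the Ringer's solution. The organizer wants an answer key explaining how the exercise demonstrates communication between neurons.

What could a student actually conclude? The Ringer's control argues against current spreading through the dish. Choosing a cell without an antidromic spike still allows nerve stimulation to have altered its excitability. Neither step proves that the flurry came from a neighbor.

I need to add a drug comparison. Students will pick a cell firing above 1 Hz, deliver 150 pulses 1.5 seconds apart in darkness, and repeat on that cell in 100 µM meclofenamic acid to block gap junctions. They will answer two questions against the pre-pulse baseline: is there still a flurry, and is there still a trough?

I expect only the trough to go. That would demonstrate drug action and make the trough our evidence for communication. For a persistent flurry, full marks go to "coupling alone is unlikely, and intrinsic excitability may contribute." I will also credit incomplete block, excitatory transmitters and efferent fibers as alternatives.

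My expectation is borrowed from slender evidence in salamander, so I will try the frog preparation myself before printing the key.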